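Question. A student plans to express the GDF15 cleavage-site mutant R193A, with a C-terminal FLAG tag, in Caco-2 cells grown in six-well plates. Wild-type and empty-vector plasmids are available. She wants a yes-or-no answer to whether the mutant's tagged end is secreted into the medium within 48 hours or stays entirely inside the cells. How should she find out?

Model answer. The construct carries a change meant to shut down a process, and such blocks can be incomplete. They mislead when the surviving activity is credited to something else, as when fly neurons escape a repressor of labelling and their branches are assigned to neighbouring cells. Caco-2 does produce mature-sized protein from R193A, possibly through a backup site, which would undermine a claim about the precursor alone.

This student makes no such claim. The precursor and the mature-sized product both carry the C-terminal tag, so either one, once secreted, gives the same answer.

She should collect medium and lysate from all three transfections, spin debris out of the medium, and blot for FLAG, with a cytosolic protein as the usual control for lysis. Specific tagged bands in medium from intact cells mean that the answer is yes.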